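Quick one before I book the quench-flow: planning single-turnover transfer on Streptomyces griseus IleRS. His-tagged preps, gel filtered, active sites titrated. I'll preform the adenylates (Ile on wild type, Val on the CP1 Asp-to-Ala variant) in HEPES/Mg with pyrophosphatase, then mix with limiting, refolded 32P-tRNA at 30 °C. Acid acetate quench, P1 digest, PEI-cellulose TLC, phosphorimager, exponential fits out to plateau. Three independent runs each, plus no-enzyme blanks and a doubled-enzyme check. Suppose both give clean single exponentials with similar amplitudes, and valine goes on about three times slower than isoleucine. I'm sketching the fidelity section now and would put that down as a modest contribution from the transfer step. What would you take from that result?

Before interpreting the ratio, I think about the valyl adenylate waiting in the syringe. It may hydrolyse or dissociate faster than the isoleucyl adenylate, leaving less loaded enzyme at mixing. That could slow the trace, but an unchanged rate with doubled enzyme would argue against both depletion and rate-limiting tRNA binding. Once valine reaches the tRNA, the CP1 substitution should protect it, and a stable plateau of similar height would make serious residual editing unlikely. The acid quench then preserves the ester.

The comparison does change the protein along with the amino acid. The editing site is far from the synthetic site, so the substitution may well be neutral. Still, the tRNA end moves between the two, and a small mutational effect could account for much of a threefold difference.

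My larger concern is what happens to the valyl adenylate during its longer wait after tRNA binds. It can transfer, hydrolyse or escape. If hydrolysis and escape are much slower than transfer, nearly every valine still reaches the tRNA, only later. As a rough illustration, with loss at one percent of the isoleucine transfer rate, slowing transfer threefold lowers the transferred fraction only from about 99 to 97 percent. The delay rejects valine appreciably only if a competing exit is fast enough to use it.

Similar amplitudes cannot settle this, because tRNA is limiting. Excess loaded enzyme could discard many adenylates and still charge all the available tRNA, and your label would not see the discarded ones. Nor would I assume that this enzyme has the pre-transfer editing activity of other IleRSs.

I would book the instrument, add isoleucine on the CP1 variant, and change the claim. If that control matches wild type, write that valine is transferred readily, about three times more slowly, and that any contribution to fidelity depends on competing adenylate loss, which was not measured. I am confident that the rate ratio alone risks crediting transfer with selectivity it may not provide.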